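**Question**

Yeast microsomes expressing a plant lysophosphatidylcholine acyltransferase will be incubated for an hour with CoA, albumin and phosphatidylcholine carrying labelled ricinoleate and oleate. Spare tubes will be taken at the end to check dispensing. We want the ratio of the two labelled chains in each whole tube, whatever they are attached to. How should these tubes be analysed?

**Model answer**

A reactive mixture stands before analysis, so starting forms may give way to later ones. Refrigerated respiratory syncytial virus similarly loses the original shape of its fusion protein, although the total remains detectable.

Such change misleads only if the answer depends on form. It does in transfer assays, where yeast thioesterases convert nearly all ricinoleoyl-CoA to free acid while albumin protects oleoyl-CoA, so that counting acyl-CoA alone reverses the apparent preference.

Here, however, every chain counts regardless of attachment. Hydrolysis may well occur, but it neither removes ricinoleate from the tube nor turns it into oleate.

Use ordinary total fatty acid analysis. Saponify the entire contents, acidify, extract, separate the two acids by thin-layer chromatography, and take the ratio of their counts.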